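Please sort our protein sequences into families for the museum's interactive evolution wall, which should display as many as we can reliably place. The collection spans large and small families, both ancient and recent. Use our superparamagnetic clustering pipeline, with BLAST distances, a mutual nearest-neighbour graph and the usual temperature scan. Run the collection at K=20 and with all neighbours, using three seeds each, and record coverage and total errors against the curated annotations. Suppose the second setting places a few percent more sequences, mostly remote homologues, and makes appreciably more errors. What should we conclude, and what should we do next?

More coverage with more errors looks like a simple trade of reliability for reach, but I can get those totals in two quite different ways. Admitting all neighbours could create spurious links, perhaps through shared domains, that merge families and spoil placements K=20 had right. Or it could leave those placements intact, even improve them, while adding remote homologues that any setting would find difficult. Since the extra sequences are mostly remote, I think the second is quite plausible. The two settings are being scored on different sets of sequences, so total errors cannot tell me which clusters better.

That matters for the wall. If the errors sit among the newcomers, reverting to K=20 would discard their correctly placed companions, which may best illustrate ancient relationships, without making the core any safer. If the errors have spread into established families, the wider graph risks showing visitors false kinship.

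Random variation worries me less, since three seeds should expose a difference that depends on a lucky run, although they would all repeat a bias in the graph. Imperfect annotations could make some true remote relationships count as mistakes, but using the same reference for both settings limits that problem when I compare identical sequences. Neither concern justifies another parameter scan.

For now I would conclude only that all neighbours reaches further, with its reliability unresolved. Using the existing outputs, I would score both settings on the sequences they both place, then score separately those placed by only one, seed by seed. If all neighbours does as well on the shared set, I would adopt it, displaying the additions where the curated annotations support them and leaving the rest unplaced. If it consistently damages the shared set, I would build the wall from K=20.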